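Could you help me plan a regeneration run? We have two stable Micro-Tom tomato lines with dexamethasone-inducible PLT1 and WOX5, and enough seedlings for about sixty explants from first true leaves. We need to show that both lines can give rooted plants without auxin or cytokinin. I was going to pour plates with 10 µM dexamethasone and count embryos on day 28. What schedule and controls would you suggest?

In these tomato lines, the treatment that makes the most embryo-like structures is the one that fails to make plants. Dexamethasone at 10 µM throughout the plate covers explants with globular structures that do not reach the cotyledonary stage. Supply it from a bead instead. You will see fewer embryos, but they can complete development.

1. Pipette 10 µl drops of sterile 1.6% alginate into excess 1% calcium chloride to form beads.
2. Leave them for more than an hour in liquid Murashige and Skoog medium with vitamins, 20 g/l sucrose and 0.5 g/l MES, pH 5.8.
3. Move them into an excess of the same medium containing 10 µM dexamethasone. Loading time is not established, but two hours is a sensible start.
4. Arrange the leaves on plates containing no hormones and no dexamethasone. Keeping inducer out of the plate is essential to inducing only a patch.
5. Put a bead on the upper (adaxial) surface. One per leaf, left until embryos emerge, is a reasonable first guess.
6. For each line, include solvent-only beads and a few leaves on dexamethasone medium.
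7. Inspect at about four weeks. Remove embryos as they become cotyledonary and culture them without inducer. Allow roughly eleven weeks from induction to shoots.

Replace your day 28 total with cotyledonary embryos and rooted plants per explant. If the leaves do nothing, try fresh beads. If crowded globular structures stall, take the beads off sooner or load them at a lower concentration.

Support for this approach is qualitative, so your own counts will have to establish the yield. The arrest might reflect competition between embryos or too much transgene expression, and neither is proven. Because a bead also delivers less inducer overall, do not claim that localization itself explains any success.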